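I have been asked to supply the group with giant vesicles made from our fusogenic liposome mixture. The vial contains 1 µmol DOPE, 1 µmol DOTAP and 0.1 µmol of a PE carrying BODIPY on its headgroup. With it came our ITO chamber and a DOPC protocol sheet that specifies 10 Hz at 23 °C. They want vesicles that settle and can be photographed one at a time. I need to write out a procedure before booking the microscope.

My first check is the dye fraction: 0.1 divided by 2.1 is nearly 5 mol%, enough to make it a structural ingredient. DOPE/DOTAP alone would stay lamellar at 23 °C, but with this much aromatic label, neighboring bilayers can become joined. Copying the sheet would probably leave me nothing usable, even with cleaner slides and more voltage. I need the whole mixture to be lamellar, so I will electroform at 3 ± 1 °C.

I will spread 15 µL at 1 mg/mL on nitrogen-plasma-cleaned ITO, apply vacuum for 15 minutes, fit a 1 mm spacer and add 150 mM sucrose. Swelling gets three hours on a cooled block, with a thermocouple on the chamber. Across cold runs I will increase the amplitude, watching both size and yield.

For scoring, I will allow 30 minutes at 20 °C in matched glucose over avidin-coated glass and count only settled vesicles. An empty coverslip sends me to the thermocouple log first. The link to phase structure is inferred, but an otherwise identical bench run will show whether our mixture needs cooling.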